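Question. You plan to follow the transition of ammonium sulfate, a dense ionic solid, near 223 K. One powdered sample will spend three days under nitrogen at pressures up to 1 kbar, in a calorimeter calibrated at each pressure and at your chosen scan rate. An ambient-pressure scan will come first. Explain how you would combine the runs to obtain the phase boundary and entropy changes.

Model answer. Thermal lag might displace the peaks, but calibration at the working scan rate allows for it. Prolonged contact with a concentrated medium raises another possibility, because a nominal bystander can modify a sample when there is enough of it. In the porous framework ZIF-4, nitrogen lastingly shifts the transition, probably by remaining inside, and deactivates much of the mass, partly as a dense polymorph. That powder must be characterised afresh before data are combined.

Such behaviour requires cavities that the gas can enter, and ammonium sulfate has none. Nitrogen simply transmits pressure, so all the runs describe one material.

I would plot transition temperature against pressure, including the initial ambient point, and fit heating and cooling separately. For each entropy change, I would subtract the baseline, integrate dQ/T across the peak and divide by the weighed mass.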